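A plankton ecologist would assume that a diatom without orange fluorescence holds no Richelia symbionts. Yet in some blooms the symbiont glows red, like its host's chloroplasts, and occupied cells look empty on filters.

Likewise, the protein TEX14 marks bridges between mouse fetal germ cells, but accumulates only after they form. Staining for it misses many young bridges, so maturation looks like new construction. Both methods recognise just one state of their target.

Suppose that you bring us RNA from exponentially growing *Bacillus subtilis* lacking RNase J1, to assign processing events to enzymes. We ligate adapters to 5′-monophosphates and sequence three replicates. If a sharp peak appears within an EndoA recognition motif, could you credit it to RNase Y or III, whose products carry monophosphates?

This assay also admits just one state, so anything that changes state is noticed late and may be misidentified. EndoA leaves a 5′-hydroxyl, as invisible as a young bridge. If that end later became ligatable, you would credit the wrong enzyme.

It does become ligatable, and unlike a bridge, it moves. In this strain an unidentified activity removes two nucleotides and exposes a monophosphate. Calling the first nucleotide after the cut +1, expect almost nothing there and a peak at +3, sometimes with others beyond. Before naming an enzyme, ask us for a kinase-treated library, which should reveal any hydroxyl end two nucleotides upstream. Then delete EndoA, which should remove both ends if it makes the cut.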